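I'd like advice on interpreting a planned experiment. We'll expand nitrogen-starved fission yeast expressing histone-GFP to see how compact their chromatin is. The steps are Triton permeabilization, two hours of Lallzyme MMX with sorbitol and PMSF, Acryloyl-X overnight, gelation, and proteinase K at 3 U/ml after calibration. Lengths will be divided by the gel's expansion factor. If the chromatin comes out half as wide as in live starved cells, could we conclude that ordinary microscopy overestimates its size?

Your calculation assumes that the specimen swells with the gel, and that depends on a scant digestion from which one source of activity has been removed. When an accidental contribution and a deliberate one are only just enough together, losing either leaves the process incomplete.

The accidental contributor here is likely to be the protease that contaminates Lallzyme. Its role is inferred, but with PMSF and so little proteinase K, cells can distort, fail to expand, or stop at two- to threefold. Divide those lengths by five and you could get just the halving you describe. You would be crediting improved resolution with a preparation artefact.

Before drawing that conclusion, run the wall digestion without PMSF, so that both enzymes can contribute. Preserve your histone signal by removing the initial Triton step and polymerizing in the presence of 0.05% fresh glutathione. The Triton in the later proteinase K buffer can stay. Then measure expansion on the cells themselves, looking for about fivefold in width and in nuclear diameter. Starved cells may need their own proteinase K titration, so interpret chromatin dimensions only once those two factors agree.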